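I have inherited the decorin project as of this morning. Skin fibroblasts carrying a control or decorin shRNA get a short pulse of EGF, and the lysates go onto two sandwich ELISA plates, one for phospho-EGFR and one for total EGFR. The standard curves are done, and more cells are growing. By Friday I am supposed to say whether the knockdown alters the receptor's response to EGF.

Both plates see EGFR from the entire cell, yet EGF meets only what is outside. Removing decorin might change that share without moving the total, leaving a flat ratio despite altered activation. So I need matching wells that never receive EGF. I'll biotinylate them with an impermeant reagent, capture on streptavidin, and measure EGFR against a steady surface control. For each run, with all values relative to control shRNA, I'll multiply vehicle-subtracted phospho/total by total EGFR and divide by surface EGFR. Friday's slide will show overall phosphorylation, surface abundance and this per-surface index.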